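A hasty reader would reject a T cell receptor that responds no more to immune cells fed a self protein than to unfed ones. Yet the receptor may be genuine. Unfed cells can already trigger it, probably by displaying fragments of their own copy of the protein. In general, withholding something gives no true zero if the sample can make it.

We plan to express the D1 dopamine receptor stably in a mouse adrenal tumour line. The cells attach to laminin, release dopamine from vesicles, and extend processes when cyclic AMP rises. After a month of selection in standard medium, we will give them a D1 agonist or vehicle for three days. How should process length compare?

The vehicle wells correspond to the unfed cells, and released dopamine to the home-made protein. Both groups may therefore grow processes, and an effective agonist could be dismissed as feeble.

In this mouse line that is only a suspicion, but rat PC12-derived cells carrying D1 do extend neurites without agonist, even after selection, apparently in response to their own dopamine. Check whether untreated D1 cells have more processes than their parents, and whether the antagonist SCH-23390 removes the excess.

If so, borrow the PC12 conditions as starting points. Grow and plate in 10 µM haloperidol to block D1. Since the agonist needs a free receptor, wash thoroughly the next day and switch to 10 µM reserpine, which depletes dopamine, in both vehicle and agonist wells.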